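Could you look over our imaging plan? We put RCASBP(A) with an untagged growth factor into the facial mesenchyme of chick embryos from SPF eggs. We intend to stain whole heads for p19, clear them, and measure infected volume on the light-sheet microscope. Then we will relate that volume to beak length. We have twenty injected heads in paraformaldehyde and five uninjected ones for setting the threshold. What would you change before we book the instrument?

Change the marker before committing those heads. SPF embryos often express Gag from endogenous proviruses, in anything from tiny clusters to broad domains. Your software would count that p19 as infected volume. Because expression differs among flockmates, no threshold taken from five other heads can remove it.

1. Use antiserum specific to subgroup A envelope, which distinguishes your vector from the endogenous subgroup E loci.
2. Validate it on known infected and uninjected cryosections, since its track record is slight and unpublished. Start at 1:5000 overnight at 4°C and detect with fluorescent anti-chicken IgY. Run a secondary-only control for the embryo's own IgY.
3. Look for Gag in about every fifth section of some uninjected heads. Any positive patch should be envelope-negative.
4. Test penetration and clearing on a spare infected head. If that fails, reconstruct volumes from serial sections, using the antiserum or an in situ probe for the subgroup-specific regions of gp85.
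5. Relate envelope-positive volume to beak length, and check growth factor expression separately.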